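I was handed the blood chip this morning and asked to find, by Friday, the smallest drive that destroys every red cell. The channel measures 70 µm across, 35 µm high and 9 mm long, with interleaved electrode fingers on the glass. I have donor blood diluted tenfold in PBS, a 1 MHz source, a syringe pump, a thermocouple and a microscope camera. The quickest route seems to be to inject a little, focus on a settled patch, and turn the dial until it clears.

That shortcut could give me an inflated voltage, or convince me that a good chip doesn't work. Settled cells won't stay by the finger edges, where the field is strong. Negative dielectrophoresis will nudge them to the middle of each finger and protect them. If I wait them out, I may only measure overheating.

So I need them crossing edges continuously. Dividing 13 µL/hr by my cross-section gives about 1.5 mm/s, or six seconds per transit. I'll pump for at least ten seconds, see intact cells leaving steadily, then apply full voltage and film both ends. After several transits, I want arrivals at the inlet, nothing moving at the outlet, and no pile-up between them. Switching off should bring the cells back.

Then I'll work downward a volt at a time until some get through, cooling between runs and discarding any that approach 50 °C. Faster flow should need more voltage, so Friday's answer will be a curve against speed for this geometry. My eyes could miss rare survivors, so I'll count the effluent too.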